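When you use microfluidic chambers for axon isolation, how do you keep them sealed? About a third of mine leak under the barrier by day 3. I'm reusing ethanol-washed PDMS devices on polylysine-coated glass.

The most reliable fix is plasma bonding clean, dry PDMS to bare glass, then coating through the channels. Treat both surfaces for 30 to 60 seconds, join immediately, and warm at 70°C for about ten minutes. Fill promptly with polylysine, coat overnight and rinse thoroughly. The bond is permanent, so you lose reuse.

If you need reversible seals, the likeliest culprit is residue on the reused PDMS, since ethanol removes protein poorly. Sonicate in dilute detergent, rinse extensively in water, dry, and lift dust with tape. Then sterilize in 70% ethanol and dry overnight, retiring any nicked or warped pieces.

Next comes moisture or salt on the glass. Rinse the polylysine off three times with water and dry completely before assembly. Press gently along the barrier with blunt forceps, checking under the microscope for air patches. Handling can also lift the seal, so pipette slowly without touching the PDMS.

To separate these, assemble six new and six reused devices without cells and incubate for three days. Add dye to one side with 50 µl extra volume. It should cross only within the grooves, while a sheet of dye reveals a leak. If only reused devices fail, cast fresh ones. If both do, work on glass preparation and handling, or move to plasma bonding.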